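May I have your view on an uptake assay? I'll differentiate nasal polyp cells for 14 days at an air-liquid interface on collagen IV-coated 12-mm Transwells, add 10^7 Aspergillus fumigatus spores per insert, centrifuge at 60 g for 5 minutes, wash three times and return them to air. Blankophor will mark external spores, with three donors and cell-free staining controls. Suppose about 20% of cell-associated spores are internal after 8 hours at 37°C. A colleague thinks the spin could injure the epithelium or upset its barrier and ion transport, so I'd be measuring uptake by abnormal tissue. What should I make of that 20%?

I'll start with the force involved. A spore about 2.5 µm across has a buoyant mass of roughly a picogram, so at 60 g it presses with around a piconewton or less. That is comparable to one motor protein and far below the nanonewton forces needed to puncture a cell. A few millimetres of liquid adds roughly 1 to 2 kPa for five minutes. That might briefly alter ion transport, as washing can, but lasting injury is unlikely, and the spin lasts only about 1% as long as the incubation.

Could the dose overwhelm the tissue? With roughly half a million to a million cells per insert, I get 10 to 20 spores per cell, less than one layer even before washing. That is heavy enough that the percentage may depend on dose, but at eight hours the spores should mostly be swollen or just germinating, ahead of substantial hyphal damage.

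I'd take the 20% as a fair measure of uptake in this model: about a fifth of the spores still associated with the cells are internal at eight hours. The spin is very unlikely to explain it. Comparing transepithelial resistance in spun and unspun inserts could reassure your colleague, but I'd proceed as planned.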